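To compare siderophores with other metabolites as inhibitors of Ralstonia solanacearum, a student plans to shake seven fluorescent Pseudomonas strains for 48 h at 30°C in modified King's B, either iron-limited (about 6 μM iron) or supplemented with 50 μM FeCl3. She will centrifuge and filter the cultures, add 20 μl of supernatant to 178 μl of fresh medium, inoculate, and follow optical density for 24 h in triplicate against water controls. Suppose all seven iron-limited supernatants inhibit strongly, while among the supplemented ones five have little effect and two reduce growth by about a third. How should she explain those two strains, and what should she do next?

Let's follow a Pseudomonas cell in the supplemented flask. It starts with plenty of iron, so Fur represses siderophore synthesis. Could it become hungry again by 48 hours? Some iron precipitates, but even a dense culture needs only roughly 10 to 20 μM, so we expect little production. Any siderophore it does release meets the remaining iron and tends to become loaded.

Now we follow Ralstonia into the well. It meets that supernatant diluted tenfold. To lose a third of its growth through iron starvation, it would need to encounter substantial unloaded chelator, and loaded siderophore cannot take more iron. Leakage is therefore an unlikely explanation.

What about spent medium or pH? With about 90% fresh medium, a matching water dilution and five largely inactive supernatants, neither is likely to explain the effect.

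We would say that these two strains probably secrete non-siderophore inhibitors, while the strong inhibition under iron limitation is consistent with siderophores. Next, she should retest both with excess iron in the assay, alongside iron-matched controls, and check for free chelator by CAS assay. We expect the inhibition to persist, and she can then fractionate the supernatants to identify its source. Because iron also regulates antibiotic production, that one-third contribution need not carry over to the iron-limited cultures.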